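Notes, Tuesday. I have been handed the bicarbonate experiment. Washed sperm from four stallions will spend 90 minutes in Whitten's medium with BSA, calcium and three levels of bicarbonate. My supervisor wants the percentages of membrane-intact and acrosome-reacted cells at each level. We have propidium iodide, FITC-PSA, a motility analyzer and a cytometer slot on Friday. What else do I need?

A quick live stain could put membrane integrity 20–30 points too low and inflate total acrosome reaction. In this medium, swimming sperm stick head to head while dead ones tend to stay single, so my gate would discard the healthiest cells. Filtering would do the same, and forcing live clumps apart damages membranes.

I therefore need to record viability before dispersing anything. I will measure total motility on a separate aliquot, stain one million sperm in 1 mL of DPBS with 1 µL of fixable red viability dye for 30 minutes in darkness, and fix in 2% paraformaldehyde. After washing, I will give them 10 minutes in 1% Triton X-100, wash again, resuspend in Accumax and stain with FITC-PSA for 10 minutes before acquiring. Dye-dim cells were membrane-intact, and because they are now permeabilized, PSA-dim cells are reacted.

My check is percent intact minus percent motile, which should be near zero or positive. If it falls much below minus four, I will look for surviving clumps under the microscope.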